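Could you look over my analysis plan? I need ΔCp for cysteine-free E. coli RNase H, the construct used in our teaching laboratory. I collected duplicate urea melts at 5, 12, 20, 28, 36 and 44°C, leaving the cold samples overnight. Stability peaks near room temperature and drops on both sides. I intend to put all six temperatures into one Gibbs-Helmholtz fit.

Go ahead with all six. Cold measurements cause trouble when apparent ΔG levels out instead of continuing downward, because fitting them then understates ΔCp. That happens below 15°C in wild-type RNase H, where it depends on one cysteine. Your construct has no cysteines, and its stability falls in the cold as it should. Discarding 5 and 12°C would only remove some of your best information about curvature.

Convert to kelvin and fit the individual replicates to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Let all three parameters vary. Ts is the temperature at the top of the curve, so 295 K is a sensible starting guess. ΔHs, the unfolding enthalpy there, equals the maximum ΔG, so start it at your largest value.

Look over the residuals as you would for any regression, and get error bars by resampling within temperatures and refitting. Report the result for the full 5–44°C range, naming the buffer and construct so that readers know which protein it describes.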